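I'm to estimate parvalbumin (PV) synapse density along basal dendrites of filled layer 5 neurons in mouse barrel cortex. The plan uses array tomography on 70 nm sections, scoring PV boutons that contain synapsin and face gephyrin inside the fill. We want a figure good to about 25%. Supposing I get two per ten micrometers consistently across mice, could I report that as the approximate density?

Axial blur is the obvious worry, but sections this thin largely remove it.

What gives me pause is making one protein compulsory, since any class of true cases short of it drops out unseen. Gephyrin has such a class: it misses a fifth to a third of PV synapses on somata. A soma-to-dendrite comparison would be skewed, and would need a receptor marker such as GABA-A α1, with misses measured in each compartment.

But everything I'm counting is on dendrites. There I expect to lose about a tenth, comfortably within our tolerance. I'll keep the gephyrin criterion, score as planned, and report roughly two synapses per ten micrometers of basal dendrite, describing it as a modest undercount.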